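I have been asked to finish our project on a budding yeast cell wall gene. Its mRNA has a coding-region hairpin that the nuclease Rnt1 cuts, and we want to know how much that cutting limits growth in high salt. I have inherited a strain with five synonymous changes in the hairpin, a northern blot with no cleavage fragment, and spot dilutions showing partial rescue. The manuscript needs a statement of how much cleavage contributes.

The blot tells me that cutting stopped, but what else did those five bases do? If they created a splice acceptor, an upstream donor, even a cryptic one, could send the message into spliceosome-mediated decay. My rescue would then understate cleavage.

First I will scan the edit and its flanks for a new pyrimidine-adenine-guanine motif, especially after a donor, branch point and pyrimidine-rich tract. Then I will delete a few codons in frame at the hairpin tip, confirming that cleavage stops and the protein works.

I also need the donor disabled alone, in the synonymous strain and in the deletion. If the deletion outgrows the synonymous strain, and losing the donor closes that gap while doing little alone, I should suspect added splicing. RT-PCR across the donor and all acceptors, in an exosome mutant, will let me sequence any new junction.

I will try several salt concentrations and times, since this decay can pause after shock. My estimate will come from growth rates of an allele without new junctions.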